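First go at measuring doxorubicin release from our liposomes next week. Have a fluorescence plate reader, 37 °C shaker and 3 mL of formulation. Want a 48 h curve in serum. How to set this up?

I'd use fluorescence dequenching, which needs no separation step. Doxorubicin is largely quenched inside gradient-loaded liposomes and brightens as it escapes. First, compare a diluted sample with and without 0.5% Triton X-100, exciting at about 480 nm and reading at 590 nm. A severalfold rise means the method will work.

Dilute the liposomes to about 10 µg/mL doxorubicin in 50% serum, buffered with 20 mM HEPES at pH 7.4. Prepare three 2 mL tubes, plus matching sets with liposomes in buffer alone and free doxorubicin in serum, and a serum blank. This should use very little of your stock. Keep everything sterile, capped and dark, shaking gently at 37 °C.

Sample at 0, 0.5, 1, 2, 4, 8, 24 and 48 hours. Each time, put two 90 µL aliquots in a black plate, adding 10 µL of buffer to one and 10 µL of 5% Triton to the other. Allow ten minutes for lysis and read at a fixed gain. Sturdy liposomes may need warming with the detergent, so check beforehand that the signal plateaus.

After subtracting blanks, percent release is 100 × (Ft − F0)/(Ftotal − F0), where F0 is the starting signal and Ftotal is the lysed signal. Take F0 immediately after mixing, and compare it with the buffer sample to spot a burst. Run free drug standards in serum with and without Triton to check linearity and correct for the detergent's effect. The free drug tubes will reveal degradation, which can make late release look low.

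If quenching is weak, separate liposomes from released drug on small size exclusion columns at each time point and measure what remains encapsulated. Dialysis also works, but the membrane can limit the apparent rate.

Doxil-like formulations may release only a few percent in 48 hours, so include a deliberately leaky control, such as a sample heated to 60 °C with an ammonium salt, to show that you can detect release.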